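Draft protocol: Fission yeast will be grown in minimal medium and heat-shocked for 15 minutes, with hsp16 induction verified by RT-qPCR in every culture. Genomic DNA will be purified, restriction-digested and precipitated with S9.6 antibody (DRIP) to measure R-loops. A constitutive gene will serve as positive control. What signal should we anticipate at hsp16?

Comments: Failed induction is the obvious concern, but your transcript measurements cover it. Less obviously, no fixative stabilises the target during isolation, when labile structures disappear ahead of durable ones. Similarly, EDTA added to help a probe reach bacterial walls can erase labelling, possibly by removing the binding sites.

Here purification could erase hsp16 hybrids and spare the control, giving a convincing false negative. In budding yeast, DRIP can miss acutely induced hybrids despite a working control, probably owing to instability. In your species this is only a suspicion, so test it with crosslinked RNase H1 immunoprecipitation (R-ChIP):

1. Prepare FLAG-tagged RNase H1 and empty-vector strains, heated and unheated.
2. Fix before pelleting, starting with 1% formaldehyde for 10 minutes.
3. Immunoprecipitate FLAG, and run DRIP on unfixed portions.
4. Distrust a flat DRIP result if R-ChIP rises above the unheated, heated empty-vector and intergenic backgrounds.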